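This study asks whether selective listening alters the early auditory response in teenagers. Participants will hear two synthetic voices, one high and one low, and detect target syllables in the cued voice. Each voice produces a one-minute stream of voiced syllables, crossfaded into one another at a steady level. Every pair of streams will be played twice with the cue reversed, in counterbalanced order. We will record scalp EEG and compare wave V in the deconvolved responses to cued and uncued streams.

We will deconvolve the full EEG epochs without masking. Masking is needed when a talker leaves long silences, even of half a second, because the resulting cortical offset and onset responses depend on attention and smear into the brainstem lags. Our crossfaded streams never fall silent within a trial, so that source of bias is absent. Identical material also serves in both conditions.

The continuous EEG will be filtered causally at 30–2000 Hz with a first-order Butterworth filter, epoched, and corrected for clock drift. Each regressor will be the modeled auditory nerve rate, summed across characteristic frequencies and resampled to the EEG rate.

For each condition we will compute IFFT[Σ b·conj(X)·Y / mean(|X|²)], summing and averaging over trials. X and Y are the regressor and EEG spectra, and b is inverse EEG variance, normalized to sum to one. We will shift the result later by the model's latency.

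After routine baseline inspection, we will compare the 4–9 ms maxima. An enhanced cortical negativity near 100 ms will verify attention, and Bayes factors will quantify support for any null result.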